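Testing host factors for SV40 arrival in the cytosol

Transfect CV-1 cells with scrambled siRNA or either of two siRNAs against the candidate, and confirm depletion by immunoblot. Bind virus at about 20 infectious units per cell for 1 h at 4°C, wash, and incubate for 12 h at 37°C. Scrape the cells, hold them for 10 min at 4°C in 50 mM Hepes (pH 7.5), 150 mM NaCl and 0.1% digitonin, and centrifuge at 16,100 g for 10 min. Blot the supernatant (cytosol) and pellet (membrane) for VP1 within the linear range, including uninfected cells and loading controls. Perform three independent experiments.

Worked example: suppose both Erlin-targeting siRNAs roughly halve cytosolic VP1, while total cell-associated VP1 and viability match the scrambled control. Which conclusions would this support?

The assay treats VP1 in the supernatant as virus that has reached the cytosol, so the main question is whether knockdown could change extraction instead of transport. Digitonin permeabilizes membranes by binding cholesterol, and Erlins help regulate cholesterol synthesis. To explain the result, depletion would have to roughly halve the release of cytosolic contents. That is unlikely: Erlin loss tends to raise cellular cholesterol, and 0.1% digitonin is ample to open the plasma membrane. A soluble loading control such as Hsp90 would also reveal so large a difference.

Scraping and detergent could conversely release virus from the ER or endosomes. Since only a small share of internalized virus reaches the cytosol, modest leakage could contribute appreciably. However, brief, cold digitonin treatment largely spares the cholesterol-poor ER, and similar leakage across samples would shrink the apparent effect. Probing the same fractions for luminal PDI or BiP would check ER integrity. The near-physiological buffer should preserve the particles, and the short spin should leave most free virions in suspension.

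Newly made VP1 could exaggerate an entry defect, but at 12 hours SV40 late expression is still minimal, so the signal should come overwhelmingly from the inoculum.

The results therefore support the conclusion that the targeted Erlin promotes SV40 arrival in the cytosol, with depletion reducing the amount there by about half at 12 hours. Agreement between two siRNAs makes an off-target effect unlikely, while unchanged total VP1 and viability argue against reduced cell association or toxicity. Given the Erlins' location, a role in ER membrane penetration is the likeliest explanation, although placing the defect there requires showing that virus still reaches the ER normally. The data do not establish direct binding to the virus, an absolute requirement, or reduced productive infection, which would need a readout such as large T antigen.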